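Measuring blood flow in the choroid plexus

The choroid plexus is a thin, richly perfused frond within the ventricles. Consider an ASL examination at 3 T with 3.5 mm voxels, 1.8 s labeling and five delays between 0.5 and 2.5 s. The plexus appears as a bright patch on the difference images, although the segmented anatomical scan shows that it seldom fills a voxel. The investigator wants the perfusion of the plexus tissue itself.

Most analysts first try gray and white matter regression. However, cerebrospinal fluid also carries label, and omitting it inflates plexus signal by roughly 30% and cortical signal by roughly 10%. Include it by default. At each delay, regress the difference signal on all three fractions, without an intercept, in 5×5 neighborhoods. Check that the plexus is segmented as gray matter, then fit the kinetic model to that coefficient. The fluid coefficient also collects arterial signal and cannot measure blood–CSF exchange. Accuracy gains rest on simulations, so compare both regressions, expecting reductions near fluid.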